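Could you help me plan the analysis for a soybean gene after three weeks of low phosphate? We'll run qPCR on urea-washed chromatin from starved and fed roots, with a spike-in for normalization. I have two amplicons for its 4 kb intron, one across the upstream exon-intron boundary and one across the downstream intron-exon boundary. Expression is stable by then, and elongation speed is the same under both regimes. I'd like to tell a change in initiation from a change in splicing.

Calculate the starved/fed ratio for each amplicon, after spike-in normalization, and compare the downstream ratio with the upstream one. You can read both as nascent RNA in the ordinary way.

That reading needs more care when primers sit wholly inside an intron, where they also detect any excised lariats in the sample. Each of your products needs exon and intron sequence still joined together, so an excised intron cannot be its template.

The upstream boundary exists while polymerase crosses the intron and then while the transcript waits to be spliced. The downstream boundary exists only during the wait. Initiation therefore scales both signals equally, whereas a shorter or longer wait has a proportionally larger effect downstream.

Divide the downstream ratio by the upstream ratio for each biological replicate, and average on a log scale. Given your equal elongation speeds, a quotient below one means faster splicing and a quotient above one means slower splicing. If both boundaries shift by the same factor, report that factor as the change in initiation.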